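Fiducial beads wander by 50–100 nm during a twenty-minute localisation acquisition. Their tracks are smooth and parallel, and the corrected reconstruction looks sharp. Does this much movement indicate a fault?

No, 50 to 100 nm over twenty minutes is ordinary drift, usually from small temperature changes and mechanical relaxation. Smooth, parallel tracks mean that the sample is moving as one piece, which is exactly what fiducial correction handles well. Your sharp reconstruction supports that, so carry on.

If you want a number for your records, correct the data using all but one bead and measure the remaining scatter of that bead. It should be close to its own localisation precision, typically a few nanometres to about 10 nm, with no trend over time. Keeping at least three to five unsaturated beads in each field makes the average reliable and lets you discard a loose one.

It would only be worth investigating if you saw sudden jumps, beads moving independently, spots going out of focus or doubled features after correction. Warming up the microscope for an hour and letting the mounted sample settle for ten to fifteen minutes may reduce the movement, but you don't need to repeat these acquisitions.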